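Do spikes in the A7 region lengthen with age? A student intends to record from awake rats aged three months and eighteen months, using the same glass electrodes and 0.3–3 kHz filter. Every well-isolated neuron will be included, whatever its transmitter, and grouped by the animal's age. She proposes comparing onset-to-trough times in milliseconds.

Write trough time as T = k × F, where F is the duration of the spike's first phase. In rat A7, k is near 1.5 for ordinary spikes and above roughly 1.7 for putative noradrenergic ones. Because F varies among cells, T overlaps between classes. Anyone inferring cell type from waveform therefore needs T/F.

Here, birth dates define the groups, so waveform classifies nothing. Moreover, if both times grew proportionally, dividing would cancel the very lengthening she seeks. She should compare milliseconds as proposed.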